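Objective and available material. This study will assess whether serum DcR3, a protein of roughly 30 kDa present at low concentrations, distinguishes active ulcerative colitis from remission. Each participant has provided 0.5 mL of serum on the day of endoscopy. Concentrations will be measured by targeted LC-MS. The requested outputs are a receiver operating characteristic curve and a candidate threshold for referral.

Because preparation losses would distort any threshold, extraction will be validated before classification begins. Serum (100 µL) will receive pure water (100 µL) and then acetonitrile (300 µL), giving 60%. Mixtures will be bath-sonicated at 20 °C and centrifuged at 12,000 × g, each for 10 minutes. Supernatants will be vacuum-dried, fractionated by size exclusion and digested.

No buffer will be permitted before precipitation, because salt makes small targets insoluble at the solvent levels needed to remove albumin. A milder 50% would leave albumin incompletely removed. Urea is excluded because it may solubilise albumin, and acetonitrile itself provides partial denaturation.

As these conditions rest on limited evidence, a spiked pool will be screened from 45% to 70% in five-point steps. Both fractions will undergo gel staining and DcR3 immunoblotting. The lowest percentage giving separation will be adopted, with further water added if none succeeds. Recovery will be estimated from intact DcR3 spiked before and after precipitation.

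The curve and threshold will then be calculated from replicate means and reported alongside assay precision.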